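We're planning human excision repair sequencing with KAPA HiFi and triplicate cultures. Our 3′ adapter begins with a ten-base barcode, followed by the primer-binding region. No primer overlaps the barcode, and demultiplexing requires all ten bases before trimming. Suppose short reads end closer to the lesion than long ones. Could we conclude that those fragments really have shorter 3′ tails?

You're measuring after a step that can create new forms, much as electrospray can attach solvent to an amine and change its apparent mass. KAPA HiFi can amplify unligated fragments, probably by priming on adapter-like insert bases. Trimming these moves the end toward the lesion and creates a false downstream motif, normally handled by checking flanks by length and discarding matching reads.

That error requires unligated fragments to reach your dataset. Your primers can't supply the barcode, so demultiplexing admits only molecules that received an adapter. The junction therefore marks the fragment's real end. Trim and align normally, without a flank filter, and report the shorter tails.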